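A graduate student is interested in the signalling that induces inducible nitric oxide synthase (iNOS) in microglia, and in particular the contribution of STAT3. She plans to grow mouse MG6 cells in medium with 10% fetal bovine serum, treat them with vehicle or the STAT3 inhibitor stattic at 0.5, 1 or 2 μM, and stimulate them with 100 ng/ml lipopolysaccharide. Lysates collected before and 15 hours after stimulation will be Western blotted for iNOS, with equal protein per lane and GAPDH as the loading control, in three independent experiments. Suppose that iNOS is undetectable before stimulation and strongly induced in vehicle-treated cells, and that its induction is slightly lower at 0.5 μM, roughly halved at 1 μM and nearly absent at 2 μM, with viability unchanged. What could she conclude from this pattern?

Each addition needs considering for what else it does to a microglial cell. The vehicle, presumably DMSO, can dampen inflammatory responses, but at a low, matched concentration it cannot produce this dose dependence. Serum can bind or consume stattic, which would shift its apparent potency without creating inhibition.

Stattic itself is the substantial concern. It is an electrophilic vinyl sulfone that reacts with cysteine thiols, including those of glutathione and proteins other than STAT3. Induction of iNOS by lipopolysaccharide depends heavily on NF-κB and on autocrine interferon-β signalling through STAT1. Thiol-reactive compounds can inhibit these pathways and also activate Nrf2, which restrains inflammatory gene expression. Partial interference sustained over 15 hours could be enough to remove most of the iNOS band, and low micromolar concentrations are a plausible range for such effects. They would be dose-dependent and need not alter viability or GAPDH, so the same pattern could appear even if STAT3 played no part. Moreover, STAT3 often restrains myeloid activation through interleukin-10 signalling, so its loss would not necessarily lower iNOS.

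She can conclude that stattic suppresses lipopolysaccharide-induced iNOS protein accumulation in MG6 cells, with half-maximal inhibition near 1 μM and no detectable loss of viability. This is compatible with a role for STAT3 but does not establish one. Attribution requires STAT3 knockdown or knockout, including a test of whether stattic still suppresses iNOS without STAT3. Blots for phosphorylated STAT3, phosphorylated STAT1 and IκBα during the first few hours would show which pathways these doses affect.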